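Can something be active and still test blank? AirID, an enzyme that puts biotin on neighbouring proteins, fails the customary self-labelling test when unfused. That test needs reachable lysines on the enzyme as well as catalysis, and AirID possibly has none.

Seeds of aggregated α-synuclein from mouse brain can also escape detection in reporter cells, possibly because new aggregates must outpace cell division to be seen. Both tests impose a condition that the activity itself need not satisfy.

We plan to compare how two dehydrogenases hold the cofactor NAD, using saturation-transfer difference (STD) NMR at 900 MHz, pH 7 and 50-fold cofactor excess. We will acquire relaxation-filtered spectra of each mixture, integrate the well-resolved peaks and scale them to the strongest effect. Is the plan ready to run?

Choosing well-resolved peaks imposes such a condition. Contact is the activity, and a narrow line is the counterpart of reachable lysines or fast aggregation. Galectins can broaden a contacting sugar until it gives no STD, probably by exchange. Should either enzyme do this to NAD, a tightly held portion would appear untouched.

The plan therefore needs free NAD recorded under matching conditions, and an unfiltered off-resonance spectrum with each enzyme. Compare all assigned lines before choosing peaks. If none broadens markedly and selectively, calculate the maps. If particular protons broaden severely only with enzyme, take that as evidence of involvement, and replace that enzyme's percentages with a qualitative reading of broadening and STD together.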